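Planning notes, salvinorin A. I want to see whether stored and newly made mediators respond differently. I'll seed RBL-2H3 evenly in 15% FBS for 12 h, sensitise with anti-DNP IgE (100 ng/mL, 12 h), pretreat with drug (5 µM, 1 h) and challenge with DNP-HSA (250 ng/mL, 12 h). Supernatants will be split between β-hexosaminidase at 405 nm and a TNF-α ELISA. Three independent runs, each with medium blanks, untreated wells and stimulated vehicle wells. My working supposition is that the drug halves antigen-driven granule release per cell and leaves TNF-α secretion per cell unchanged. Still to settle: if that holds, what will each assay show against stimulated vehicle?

Both assays measure a whole well, so I need similar cell numbers for per-cell effects to carry through. Could the drug kill enough cells to matter? Mimicking halved release would require losing about half of them very early, since degranulation is largely over within an hour. That seems unlikely with 5 µM salvinorin A in serum. Such a loss should also lower TNF-α, and lysis would spill hexosaminidase into the medium. Even seeding and only 13 hours of exposure leave little room for growth differences either.

Background concerns me more. Serum contains hexosaminidase activity, and 12 hours allows spontaneous release to accumulate. This could be a sizeable part of the raw absorbance, but my medium blanks and untreated wells measure it, provided they share the same medium and timing. It would only defeat me if it swamped the antigen response, which I don't expect with well-sensitised cells.

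If my supposition holds, I should see antigen-driven β-hexosaminidase at about 50% of stimulated vehicle after subtracting the untreated wells, and TNF-α at about 100%. Raw absorbance will fall by less than half, landing roughly midway between untreated and stimulated vehicle wells.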